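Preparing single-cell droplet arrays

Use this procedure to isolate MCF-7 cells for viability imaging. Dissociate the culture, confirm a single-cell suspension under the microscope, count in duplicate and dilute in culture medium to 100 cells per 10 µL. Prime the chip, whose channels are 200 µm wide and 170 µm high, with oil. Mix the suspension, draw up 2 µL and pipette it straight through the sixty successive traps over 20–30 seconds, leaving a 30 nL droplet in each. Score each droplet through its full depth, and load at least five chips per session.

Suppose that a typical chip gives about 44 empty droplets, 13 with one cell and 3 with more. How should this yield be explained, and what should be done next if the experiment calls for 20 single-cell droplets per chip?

At 10 cells per µL, a 30 nL droplet receives 0.3 cells on average. Poisson loading of sixty traps then predicts 44.4 empty droplets, 13.3 with one cell and 2.2 with more, which is almost exactly the yield described.

Sedimentation deserves a check because loading takes 20–30 seconds. MCF-7 cells sink at roughly 10 µm per second, enough to cross the channel height in that time. However, the liquid moves at roughly 2–3 mm per second, and recirculation within the moving plug helps keep cells in transit. To explain the low yield, settling would have to remove many cells or concentrate them in a few traps. The counts instead imply about 19 or 20 captured cells against 18 expected, with no meaningful excess of empty or multiply occupied droplets. The same agreement argues against substantial clumping.

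The yield is therefore ordinary random occupancy at a low concentration, and the next step is to raise that concentration. About 210 cells per 10 µL gives 20 single-cell droplets on average. The maximum comes at one cell per droplet, or about 330 cells per 10 µL, giving roughly 22 single, 22 empty and 16 multiply occupied droplets. That is the best setting for this target, but the single-cell count will vary by about four between chips, so roughly one chip in four will still fall short of 20. If 20 is a strict minimum, load seven or eight chips to obtain about five that qualify, or use a chip with more traps.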